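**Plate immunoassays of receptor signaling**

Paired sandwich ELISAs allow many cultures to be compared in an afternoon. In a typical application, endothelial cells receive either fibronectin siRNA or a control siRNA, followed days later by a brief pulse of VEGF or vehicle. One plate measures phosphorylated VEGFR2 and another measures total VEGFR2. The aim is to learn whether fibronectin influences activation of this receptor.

Both readings come from lysates, in which surface and internal receptors are mixed. Only the former initially met VEGF, and depleting matrix can change their number without changing the total. Equal phospho/total readings may therefore hide unequal activation.

Reserve matched wells without VEGF, which would promote uptake. Label them with impermeant biotin and assay the streptavidin-bound VEGFR2, normalized to a stable surface protein. Scale surface receptor (S), total receptor (T) and vehicle-subtracted phospho/total (R) to the control siRNA in each run. Report R and S alongside R × T/S, an estimate of phosphorylation per surface receptor.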